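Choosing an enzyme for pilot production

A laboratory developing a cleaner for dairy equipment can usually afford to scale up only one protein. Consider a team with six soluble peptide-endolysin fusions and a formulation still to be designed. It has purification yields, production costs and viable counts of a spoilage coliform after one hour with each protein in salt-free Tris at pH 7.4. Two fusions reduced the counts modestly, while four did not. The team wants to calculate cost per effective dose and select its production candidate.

Cost per effective dose is only as reliable as the estimate of killing behind it. A fusion that appears inert in Tris at pH 7.4 may kill by several logs in HEPES at the same pH, or in slightly more alkaline Tris, sometimes only after hours. Omitting salt does not prevent this, and replating from the same buffer repeats the error. Since the formulation is open, any of the six could be the best investment.

The evidence for this behavior is narrow and identifies no universally best buffer. Even related constructs may differ, so each needs the following comparison.

1. Cross buffer with pH. Distribute washed cells at about a million CFU/mL into 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0. Include pH 6.0, pH 9.0 and water if protein permits. Verify pH at 37°C, because warming lowers the pH of Tris.

2. Match the controls. Each condition needs a tube receiving an equal volume of enzyme storage buffer, with salt carryover kept low.

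3. Follow survival at 37°C. Neutralize and plate at 0, 1, 3, 6 and 12 hours, since turbidity can miss killing. Log reduction equals log10(control CFU/treated CFU) for the same buffer, pH and time. Assign empty plates the detection limit, and exclude conditions that kill controls.

4. Titrate each enzyme, for example from 2.5 to 40 µM, in its best condition compatible with the cleaner. More enzyme does not always kill more cells.

5. Confirm recovered activity in three independent cultures against a preset threshold, such as one log, and call it conditional. Rank candidates only after all have faced the same conditions, dropping those negative throughout.

6. Test the remaining candidates with the dairy's salts, milk residues, surfaces, temperatures, contact times and strains. Activity in warm, dilute buffer can disappear in salt or cold.

The doses that succeed in this last step are the ones to use in the cost calculation.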